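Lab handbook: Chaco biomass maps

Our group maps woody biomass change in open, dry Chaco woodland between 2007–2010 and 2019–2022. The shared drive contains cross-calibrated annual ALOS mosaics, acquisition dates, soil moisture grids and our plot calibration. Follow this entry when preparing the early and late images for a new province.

1. Do not rely on moisture regression. Path stripes can survive it, probably partly owing to provider adjustments.
2. Map annual percentage change for all 16 early–late pairs, because bad acquisitions stand out repeatedly.
3. Segment overlapping 240 × 90 km windows by acquisition interval to isolate path combinations.
4. Flag segments outside the window's 10th–90th percentiles for either change quartile or the wooded fraction exceeding median change. This catches strong and subtle offsets.
5. Mask majority-flagged areas and weight years by surviving pairs, so suspect acquisitions contribute less to each composite.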